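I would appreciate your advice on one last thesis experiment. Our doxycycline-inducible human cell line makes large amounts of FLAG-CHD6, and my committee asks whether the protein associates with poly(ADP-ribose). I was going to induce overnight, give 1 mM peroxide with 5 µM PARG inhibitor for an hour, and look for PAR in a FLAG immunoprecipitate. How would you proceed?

Begin by blotting total PAR in induced and tag-only cells under your treatment, including samples without peroxide. High CHD6 levels curb PAR production even with degradation blocked, so your immunoprecipitation risks missing a real association.

If the smear is largely lost, put the ligand on beads instead. Load streptavidin-agarose with biotin-PAR, add extract from induced, unstressed cells containing PARP and PARG inhibitors, and rotate cold for two hours. Wash, elute and probe for FLAG. Biotin-only beads and the tag-only sample should be blank. Trust a negative only if a known PAR binder is captured.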